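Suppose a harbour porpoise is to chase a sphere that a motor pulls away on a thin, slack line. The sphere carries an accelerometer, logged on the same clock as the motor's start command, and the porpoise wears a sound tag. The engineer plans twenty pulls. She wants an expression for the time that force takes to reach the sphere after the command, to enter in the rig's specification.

Let the command occur at time c. The motor takes a time m to start, and a further time s passes before the line transmits force. Force therefore arrives at c + m + s.

The accelerometer responds when that force first disturbs the sphere, whether it turns the sphere or carries it away. Its onset a, corrected for any specified sensor delay, is thus a = c + m + s. The required delay follows:

D = m + s = a − c.

A further term would matter if the engineer were timing the porpoise's reaction. On slack lines, the sensor can register motion about 100 ms before the echo range reverses, although evidence for that lead is thin. The animal's first cue might then come later than a.

Here, however, the interval ends when force arrives. Neither the echo nor the animal's perception enters the equation, so the accelerometer marks exactly the event of interest.

Mark the first rise above baseline noise on each pull, subtract the command time, and report the median and spread of D.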